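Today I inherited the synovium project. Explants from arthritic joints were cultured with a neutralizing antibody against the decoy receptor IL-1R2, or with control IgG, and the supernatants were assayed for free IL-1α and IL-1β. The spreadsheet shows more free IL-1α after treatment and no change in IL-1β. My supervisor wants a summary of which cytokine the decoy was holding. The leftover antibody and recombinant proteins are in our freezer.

These numbers come from cytokine leaving the receptor, so each rise, turnover aside, is about the amount held times the proportion the antibody knocks off. I know neither term. IL-1β would look flat if little were bound, but also if plenty were bound and none came loose. The IL-1α response cannot vouch for it, even with overlapping sites. Selective release has only slim evidence behind it, from a different receptor, so I need my own test.

I'll coat IL-1R2, block, and load each cytokine separately at 2 ng/ml for two hours. Loading first matters, since I am asking about existing complexes. Then come six hours with cytokine held constant, either alone, with isotype, or with antibody titrated around our culture dose. I'll wash, detect retained cytokine with biotinylated antibody and streptavidin-HRP, and calculate 1 − (antibody signal / isotype signal) from unsaturated, blank-corrected readings. Separately, I'll confirm that the ELISAs tolerate the antibody and lose signal with excess receptor.

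If IL-1β comes off, I can suggest a small pool or quick clearance. Otherwise, my summary will call it unresolved and propose measuring the complexes.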